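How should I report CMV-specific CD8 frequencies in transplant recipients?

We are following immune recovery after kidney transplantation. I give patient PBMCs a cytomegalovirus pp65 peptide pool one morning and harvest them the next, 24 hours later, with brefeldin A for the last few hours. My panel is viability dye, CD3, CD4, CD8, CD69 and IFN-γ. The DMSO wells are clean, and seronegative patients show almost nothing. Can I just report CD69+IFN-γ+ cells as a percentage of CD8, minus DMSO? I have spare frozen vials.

That number could be too high, so I would thaw the spares. Given a full day, IFN-γ made by peptide-specific cells can switch on MAIT (mucosal-associated invariant T), γδ and NK cells until they make up most of the positive events. They turn on CD69 as well. Your DMSO wells and seronegative patients would look clean regardless, because neither has a true response to set the bystanders off.

The easiest fix is to keep your panel and harvest at about eight hours. If you need 24, add TCRγδ, Vα7.2 and CD161. Your live CD3+ singlet gate handles NK cells. Next, gate out γδ cells and Vα7.2+CD161-high MAIT cells, using both markers because some conventional cells carry either one. Draw CD8 on the remainder, use that as your denominator, and subtract DMSO gated the same way. MAIT cells matter particularly here because most are CD8+.

This behaviour is known from SARS-CoV-2 spike peptides, so its size with pp65 needs checking. Run a few patients at both durations and backgate the IFN-γ+ events by lineage.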